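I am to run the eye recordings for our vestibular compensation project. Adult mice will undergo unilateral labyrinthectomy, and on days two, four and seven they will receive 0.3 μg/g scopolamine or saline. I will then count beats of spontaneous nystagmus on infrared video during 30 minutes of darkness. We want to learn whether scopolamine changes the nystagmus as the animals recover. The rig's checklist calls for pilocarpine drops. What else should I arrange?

A beat that the tracker misses could look like recovery, so I need a dependable pupil in both groups. The checklist may not give me one. Pilocarpine on its own is thought to let pupils dilate too far after scopolamine, albeit on the strength of anecdotes. At our dose, dilation starts within about five to seven minutes and will outlast my recording.

I will order brimonidine 0.2%/timolol 0.5%, since adding it to pilocarpine makes dark tracking possible at this dose. The saline mice must get it too, or I will be comparing eye treatments as well as injections.

The best schedule has yet to be worked out. I will try a few scopolamine-treated mice with the smallest covering volume, then with pilocarpine only on another day, noting pupil diameter, dropped frames, alertness and temperature. I will also check reflex gain under both preparations in a few intact saline mice, using separate days and balanced order.

If pilocarpine alone lasts the session, I will keep it. If the addition lowers gain, alertness or temperature, I will adjust and repeat. Otherwise, all mice get the combination.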